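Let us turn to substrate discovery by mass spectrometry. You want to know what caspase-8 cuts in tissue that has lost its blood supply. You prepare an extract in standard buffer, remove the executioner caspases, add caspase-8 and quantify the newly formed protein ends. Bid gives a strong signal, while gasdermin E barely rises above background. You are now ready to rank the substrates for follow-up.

Remember that your ranking belongs to one pH, and tissue without blood flow turns acidic. A spectrometer cannot detect cleavage that your buffer never allowed. So split the extract, digest at pH 7.4, 7.0 and 6.5, and compare each against its own no-enzyme blank. Gasdermin E should climb, because caspase-8 cuts it far better at 6.5. Look for cleavage after Asp270, which is also the site for caspase-3, the enzyme it seems to bypass in acidified cells. That evidence is preliminary, so test each candidate at the intracellular pH your tissue actually reaches.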